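A cultured cell can hold thousands of plasmid copies and express nothing detectable. For unknown reasons, many cells given three premixed plasmids express only some, so a single marker overcounts those making the full set.

Similarly, soon after a mouse heart attack, a fluorescent reporter misses most activated fibroblasts, probably because it lags behind the protein it tracks. The supposedly inactive fraction is full of active cells.

In both cases, sorting on a stand-in leaves mixed groups.

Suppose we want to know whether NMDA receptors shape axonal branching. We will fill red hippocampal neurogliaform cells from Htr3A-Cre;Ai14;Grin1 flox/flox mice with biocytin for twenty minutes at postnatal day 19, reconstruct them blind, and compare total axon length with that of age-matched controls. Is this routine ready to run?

Not yet. Red fluorescence is our stand-in, and receptor loss is the state we haven't measured. Cells that keep their receptors will dilute any difference, and we could wrongly dismiss a role in branching.

With this BAC driver, only about a quarter of red cells lack synaptic NMDA current, and half keep NMDA/AMPA ratios above 1. The cause is unknown. Unlike the heart reporter, it doesn't improve with waiting, at least between days 6–11 and 16–21. Nkx2.1-Cre gives nearly complete loss with the same allele, so calibrate each driver separately.

1. While filling each cell, block GABA receptors and record AMPA current at −70 mV.
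2. Block AMPA receptors, record NMDA current at +50 mV, and calculate NMDA/AMPA.
3. Divide the reconstructions at the lowest matched control ratio, about 1.
4. Compare affected axons with those of escapers in the same slices.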